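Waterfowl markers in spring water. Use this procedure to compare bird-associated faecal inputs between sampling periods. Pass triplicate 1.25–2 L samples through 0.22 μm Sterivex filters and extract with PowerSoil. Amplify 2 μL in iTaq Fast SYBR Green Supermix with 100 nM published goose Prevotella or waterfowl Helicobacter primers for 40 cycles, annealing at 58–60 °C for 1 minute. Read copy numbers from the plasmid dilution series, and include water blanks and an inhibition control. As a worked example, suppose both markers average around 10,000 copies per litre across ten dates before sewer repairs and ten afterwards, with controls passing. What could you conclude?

The amount reaching each reaction sets the scale for possible artefacts. At 10,000 copies per litre, a 1.25–2 L sample eluted in an assumed 100 μL supplies roughly 250–400 copies per 2 μL. That is comfortably within the usual quantitative range.

SYBR Green reports any double-stranded product, so a steady background could imitate an unchanged marker. To do so here, it would have to supply most of a signal equivalent to hundreds of copies, in two separate assays. Primer dimers are unlikely to manage that with only 100 nM primers and clean blanks. Off-target amplification of environmental DNA is not tested by water blanks, but established primers annealing at 58–60 °C make it an unlikely explanation for both markers. Comparing sample melt peaks with the standards, and checking a few products by gel or sequencing, would confirm their identity.

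The filter collects sediment and humic material along with bacteria, while the extraction loses some DNA on the membrane, particles and silica. The passing inhibition control addresses chemical carryover, though not recovery. Recovery would have to differ systematically between periods, and in just the direction needed, to conceal a real change. Nothing given suggests that. Likewise, supercoiled plasmid standards can amplify late and inflate copy estimates, but the same standards bias both periods alike.

The reasonable conclusion is that bird-associated faecal markers were present at similar concentrations before and after the repairs, with no detectable change across the sampled dates. This is expected, since repairing sewers should do little to droppings from waterfowl. The figure of 10,000 copies per litre is an operational estimate, and equal concentrations imply equal total loads only if spring discharge was comparable. The result does not show that the repairs failed, which would need to be assessed with a human-associated marker.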